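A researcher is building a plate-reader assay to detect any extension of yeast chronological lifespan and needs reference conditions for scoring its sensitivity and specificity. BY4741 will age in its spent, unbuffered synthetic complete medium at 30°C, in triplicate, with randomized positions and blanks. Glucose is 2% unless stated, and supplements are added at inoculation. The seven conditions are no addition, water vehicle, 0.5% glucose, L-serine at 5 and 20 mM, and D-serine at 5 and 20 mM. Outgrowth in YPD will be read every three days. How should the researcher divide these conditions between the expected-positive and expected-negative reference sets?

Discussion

A reference condition needs a label that can be trusted independently of the assay. Because this assay is meant to detect any extension, a negative must leave survival unimproved by every route, including changes to the medium. In unbuffered synthetic complete medium, fermenting 2% glucose, about 110 mM, drives the pH toward 3 and leaves organic acids in the millimolar to tens of millimolar range. That acid stress is a major cause of death.

The simplest assignments follow directly. Cutting glucose to 0.5% removes three quarters of the fermentable sugar and favors respiration, making it a secure positive. Water dilutes the medium by a few percent at most, too little to matter, so it joins no addition as a negative.

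Next comes L-serine. At 20 mM, or 2.1 g/L, it adds little osmotic pressure beside the glucose and salts, so osmotic protection can be dismissed. However, this is many times the usual serine supply, enough to feed one-carbon metabolism, and its breakdown could release ammonia on the same scale as the acid load. Extension is therefore likely. At 5 mM the direction should be the same, but the effect could be marginal, and a flat result could not fairly be scored as a miss.

D-serine looks like the natural negative because it is the mirror image, yet yeast can take it up and convert it to pyruvate and ammonia through the dehydratase Dsd1. At 20 mM it could thus also relieve acidification. It can inhibit growth too, which may shift survival either way even at 5 mM. Extension is only a risk, but labeling these cultures negative could count true detections as false positives.

The researcher should score 0.5% glucose and 20 mM L-serine as positives, score no addition and water as negatives, and run 5 mM L-serine and both D-serine doses outside either set. Confidence is high for glucose restriction and the two negatives, and moderate for 20 mM L-serine.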